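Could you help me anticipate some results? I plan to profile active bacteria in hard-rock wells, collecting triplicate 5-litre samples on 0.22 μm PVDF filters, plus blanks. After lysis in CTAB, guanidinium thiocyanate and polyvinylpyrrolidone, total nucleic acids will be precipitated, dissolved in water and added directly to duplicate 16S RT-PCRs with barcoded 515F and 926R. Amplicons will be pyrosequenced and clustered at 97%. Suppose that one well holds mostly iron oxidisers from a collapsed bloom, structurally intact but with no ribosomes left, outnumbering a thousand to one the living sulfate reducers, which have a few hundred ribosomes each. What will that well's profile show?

The living sulfate reducers would dominate if only RNA were amplified. However, your extraction recovers DNA too, there is no DNase step, and the polymerase in an RT-PCR copies genomic 16S genes as readily as cDNA. Intact dead cells will be caught on the filter and should still contain their chromosomes.

Ribosomes often outnumber genes enough to make this unimportant, but here the cell ratio overturns that advantage. Each living cell supplies a few hundred rRNA molecules, while the accompanying thousand dead cells, at roughly one to three gene copies each, supply 1,000 to 3,000 templates. Incomplete reverse transcription would favour the DNA further. Replicates would agree and blanks could be clean, so neither would warn you.

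To profile the RNA, treat an aliquot with DNase and confirm that a control without reverse transcriptase gives no product.

As planned, the profile will show mostly dead iron oxidisers, very roughly 75 to 90% of reads or more, with the living sulfate reducers misleadingly appearing as a minority.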